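What can happen to a sample while it simply sits? Some proteins gather into droplets once their solubility tag is cut off. Arginine can disperse young droplets, but the material keeps changing, and by the next day it is harder to recover.

Worms warmed in detergent and protease give a normal yield of RNA, but in fragments, probably because nucleases work throughout the slow lysis. In both cases the material is all still there, while its form has moved on.

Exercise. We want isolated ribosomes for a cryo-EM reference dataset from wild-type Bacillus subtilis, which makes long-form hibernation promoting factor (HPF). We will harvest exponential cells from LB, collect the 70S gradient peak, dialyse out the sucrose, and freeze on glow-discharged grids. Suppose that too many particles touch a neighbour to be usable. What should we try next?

Solution. Purified components again wait together, free to rearrange. Dialysis corresponds to the ageing or digestion period, and single ribosomes to the form being lost. Their probable route is different: a ribosome bearing an HPF dimer uses the spare binding domain to capture another. Blaming crowding or a carelessly cut peak could waste a preparation.

In Lactococcus lactis, dialysed 70S fractions can contain abundant true 100S dimers on grids, even from exponential cultures. Suspect this in B. subtilis, and test it before calling the fraction dimer-free. Look for a repeated 30S–30S contact, blot for HPF, and rerun the dialysed material on a gradient, where dimers present before freezing should give a 100S peak. Prompt handling helps with droplets and worms, but is unproven here because the pairing step is unknown. If the pairs are real, prepare the reference from a strain lacking HPF or its C-terminal dimerization domain.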